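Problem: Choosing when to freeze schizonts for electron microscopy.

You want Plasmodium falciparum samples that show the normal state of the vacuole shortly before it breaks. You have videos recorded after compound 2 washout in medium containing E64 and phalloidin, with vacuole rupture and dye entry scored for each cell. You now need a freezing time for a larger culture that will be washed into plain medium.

The usual approach is to freeze just before the videos' median vacuole rupture time, but E64 can stretch that time about twofold. In plain medium, most parasites could already have escaped.

Film again at 37°C without E64, until about 30 minutes after washout. Score vacuole rupture by the sudden loss of contrast, and freeze just ahead of the main wave, allowing for handling. Treat any E64 sample as a separate condition.

Not every laboratory sees this delay, so compare vacuole rupture times in both media before committing the large culture.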